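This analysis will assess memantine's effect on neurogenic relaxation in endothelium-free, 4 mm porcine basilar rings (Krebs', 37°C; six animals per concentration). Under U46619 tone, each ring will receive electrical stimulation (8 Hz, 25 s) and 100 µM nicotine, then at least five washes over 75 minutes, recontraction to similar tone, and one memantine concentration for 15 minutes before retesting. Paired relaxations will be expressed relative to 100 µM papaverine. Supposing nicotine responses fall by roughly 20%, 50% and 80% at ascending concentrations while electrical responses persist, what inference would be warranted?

Nicotine desensitises the receptors it activates, so a smaller second response could occur without memantine. However, five or more washes over 75 minutes, followed by recontraction and incubation, should allow ample clearance and recovery in a thin ring. Every ring also receives the same first exposure, so residual desensitisation would impose a similar loss in every group. It could contribute to the 20% fall, but cannot generate a progression to 50% and 80%. A vehicle-only time control would settle the size of that lowest effect.

The other reagents could also change the ring's ability to relax. Papaverine can linger and weaken later contraction, so it belongs at the end, while drift in U46619 tone could alter the apparent relaxation. Matching tone largely handles this, and either problem should affect electrical responses too. Their persistence likewise argues against nerve damage from stimulation or washing, or against memantine appreciably blocking conduction, nitric oxide production or the muscle's response.

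You could therefore infer that memantine inhibits nicotine-evoked neurogenic relaxation in a concentration-dependent manner, with half inhibition near the middle concentration, while sparing electrically evoked relaxation under these conditions. The likeliest explanation is blockade of nicotinic receptors on perivascular nerves, a step that electrical stimulation bypasses, and this fits memantine's known channel-blocking activity. The experiment would not by itself identify the receptor subtype, prove direct binding or show that therapeutic doses alter cerebral blood flow.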